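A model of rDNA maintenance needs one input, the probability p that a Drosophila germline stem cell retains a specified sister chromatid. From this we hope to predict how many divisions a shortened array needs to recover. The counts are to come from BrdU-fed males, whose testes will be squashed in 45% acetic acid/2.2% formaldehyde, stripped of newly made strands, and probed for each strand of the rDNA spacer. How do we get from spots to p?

Equating p with the raw spot fraction risks building a fixation artifact into the recovery time. To see why, follow how a spot forms.

After one replication, each sister has one parental and one BrdU-containing strand. Hoechst and UV nick the latter, exonuclease III removes it, and a probe binds the exposed partner. Color identifies the sister only if this is the sole route to binding.

Yet fly testes fixed in 45% acetic acid give signal with no BrdU, as informal bench observation shows. Suppose a fraction f of calls arise that way and name the specified sister with probability q. Then:

observed fraction = (1 − f)p + fq.

If q were one half, any true bias would shrink by the factor 1 − f. The labeled counts supply neither f nor q, so we cannot solve for p and must address the problem in the preparation.

Therefore fix for 4–5 minutes in 13% acetic acid/4% formaldehyde, which gives readable sister-specific signals. Run BrdU-free testes in parallel, expect them to be blank, and give the model the fraction from runs where they are.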